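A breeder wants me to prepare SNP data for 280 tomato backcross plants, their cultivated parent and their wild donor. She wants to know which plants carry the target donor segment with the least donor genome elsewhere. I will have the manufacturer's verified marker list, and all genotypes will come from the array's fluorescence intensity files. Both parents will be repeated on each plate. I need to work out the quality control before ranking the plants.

Verified markers and a mix of wild and cultivated tomato make me think about training sets. When such markers train GATK's recalibration of sequencing calls, some can be poorly called in the reads, and using them all can pass a noisier set of SNPs. In that setting I would hard-filter the markers in my own calls before training.

These genotypes come from fluorescence intensities, though. There are no reads, mapping qualities or strand counts, and no sequencing callset to recalibrate. The verified list can go straight into normal array quality control.

1. I'll load the intensities with the matching manifest and call genotypes in the manufacturer's software, checking sample names against the plate layout.
2. I'll review sample call rates against the platform's recommended threshold and repeat failed samples. I'll also look for plate effects, since a processing problem can affect many plants together.
3. I'll remove markers with poor cluster separation or excessive missing calls, and inspect the plots around the target segment by eye.
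4. I'll compare the repeated parents across plates and drop markers that give inconsistent genotypes.
5. I'll keep markers at which the parents are homozygous for different alleles. Backcross plants should be heterozygous or homozygous for the cultivated allele, so donor homozygotes would prompt a look at the clusters or the pedigree.
6. I'll order the informative markers along the chromosomes, identify carriers of the target and note the nearest crossovers on either side. Then I'll estimate each carrier's remaining donor genome, weighting by interval length so that dense patches of markers don't dominate.

I'll start from the manufacturer's list as supplied, run these routine checks and send the breeder the carriers ranked by least donor background.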